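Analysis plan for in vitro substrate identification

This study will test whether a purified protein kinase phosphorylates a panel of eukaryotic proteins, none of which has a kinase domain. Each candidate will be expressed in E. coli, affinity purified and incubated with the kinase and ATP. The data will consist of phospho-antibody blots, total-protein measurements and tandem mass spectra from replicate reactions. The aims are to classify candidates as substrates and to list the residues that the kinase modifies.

The conventional analysis attributes all detected phosphate to the added kinase, overlooking that E. coli may already have phosphorylated serines, threonines and tyrosines. Because the frequency of this background is unknown and phosphatases may leave it behind, we will measure each preparation's baseline by both blot and mass spectrometry.

The blot outcome will be unsaturated phospho-signal per unit substrate in the complete reaction minus that in the same batch without kinase. Only reproducible gains dependent on ATP and active kinase will qualify. Sites will be assigned only if they appear or increase relative to untreated protein mapped alongside.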